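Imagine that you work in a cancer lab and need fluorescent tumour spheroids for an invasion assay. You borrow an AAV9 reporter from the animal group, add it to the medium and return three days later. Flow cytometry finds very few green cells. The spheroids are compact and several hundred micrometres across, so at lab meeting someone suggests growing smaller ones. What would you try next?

I would change the capsid first. Cells can sit in vector and still be poorly transduced. In human kidney cultures, AAV6 can label most cells while AAV2 and AAV9 reach few, and it is a promising candidate for spheroids too. Rankings vary between tissues, however, so you must check. Put one cassette into all three capsids, apply 100,000 vector genomes per cell to spheroids and monolayers, and count positives against untreated controls after 72 hours. Shrinking spheroids makes sense once a capsid labels the monolayer well but leaves the core dark.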